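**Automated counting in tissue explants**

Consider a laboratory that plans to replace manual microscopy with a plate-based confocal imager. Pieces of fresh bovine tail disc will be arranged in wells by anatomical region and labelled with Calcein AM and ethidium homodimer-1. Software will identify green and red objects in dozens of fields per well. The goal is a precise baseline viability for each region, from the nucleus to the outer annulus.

The wells containing outer annulus need attention before they reach the instrument. Direct staining leaves most living cells in this bovine tissue dark, while damaged cells still fluoresce red. Software calculating 100 × green/(green + red) omits the dark cells just as a human observer does, and reports healthy tissue as a few percent viable. Additional fields only make the wrong answer more precise.

A short collagenase digestion raises the reading to about 90%, in line with assays that use no enzyme. Nucleus pulposus stains well without it but also benefits, so one preparation serves the whole plate.

Reserve wells for fresh live and killed tissue from every region, and use both to set constant acquisition parameters. The live wells are essential because a killed sample looks correct even when green labelling fails. Cut all tissue into bone-free 3–5 mm pieces and incubate them at 37°C for 1 hour in serum-free high-glucose DMEM containing 1 mg/mL Collagenase P. Then stain, wash twice in PBS and image the plate immediately.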